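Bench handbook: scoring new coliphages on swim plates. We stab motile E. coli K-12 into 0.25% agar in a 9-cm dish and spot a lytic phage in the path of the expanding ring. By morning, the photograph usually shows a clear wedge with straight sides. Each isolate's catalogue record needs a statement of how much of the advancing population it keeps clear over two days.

1. Repeat on a 24-cm plate, because the wedge may be temporary. Killing leaves attractant uneaten, which can steer both flanks together, leaving a narrow infection riding the front.
2. Inoculate speed-stabilized hosts near a corner for maximum travel, with phage 2 cm ahead. Overlay mineral oil against drying.
3. Image for 48 hours, subtracting consecutive frames to isolate the front.
4. Score only once gap width plateaus and infection matches front speed.
5. When simulating, use multistage latency and separate nutrient and attractant, since exponential latency or merged fields miss closure.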